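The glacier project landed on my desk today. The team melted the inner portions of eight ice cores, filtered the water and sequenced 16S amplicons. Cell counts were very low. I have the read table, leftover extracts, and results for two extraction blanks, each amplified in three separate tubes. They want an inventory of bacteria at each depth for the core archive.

My instinct is to cross out whatever the blanks contain, but that would leave plenty of false residents. A reagent species averaging one molecule per tube, or less, could easily hit an ice reaction and miss all six controls.

So I first need to see whether those controls agree on a dominant contaminant. If so, I'll remove clusters below 50 reads and note the top five taxa of each control. For every ice sample, whichever of those is most plentiful in that sample sets its bar. Taxa above the bar go into the inventory. Taxa under 20% of it stay out, however glacial they sound. The remainder get marked "likely" only if no control has them. That 20% is provisional, and I should test it on a diluted mock community with staggered abundances.

If the controls disagree, or a weak sample lacks their leading taxa, I'll run replicate PCRs from the leftover extract and retain what recurs without a control explaining it. None of this identifies bacteria introduced during drilling, so the archive entry must say that.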